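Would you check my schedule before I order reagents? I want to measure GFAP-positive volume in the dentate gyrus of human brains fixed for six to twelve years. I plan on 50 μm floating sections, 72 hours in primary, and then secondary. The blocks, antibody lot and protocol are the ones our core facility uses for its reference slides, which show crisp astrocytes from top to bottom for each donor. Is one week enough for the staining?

Yes, a week is enough. I would allow longer if this antibody gave dim or surface-only labeling in these brains, as some do in human tissue after years in fixative. Another one or two three-day rounds of fresh primary improve those stains.

Your facility's slides already show clear labeling through the whole thickness with the same blocks, lot and protocol. Extra rounds would just consume days and reagent. Order enough for one primary incubation per section, include your routine no-primary control, and proceed on the schedule you have.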